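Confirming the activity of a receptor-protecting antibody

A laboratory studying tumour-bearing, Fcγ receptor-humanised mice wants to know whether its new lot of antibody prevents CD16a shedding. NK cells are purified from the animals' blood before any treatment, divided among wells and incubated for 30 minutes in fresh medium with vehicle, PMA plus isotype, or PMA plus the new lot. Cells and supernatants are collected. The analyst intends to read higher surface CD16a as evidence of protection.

The amount of CD16a on a cell reflects synthesis and internalisation as well as cleavage. This matters when cells have spent days or weeks inside a treated tumour. There, NK cells and macrophages can show reduced CD16a despite effective blockade, possibly because of receptor engagement and cytokines such as TGF-β. Blockade in treated animals is therefore judged on blood NK cells.

Here, the cells come from untreated blood and receive a brief PMA stimulus in fresh medium. They encounter neither opsonised targets nor tumour tissue, and rapid cleavage dominates the loss of receptor. The analyst's direct reading is appropriate, and the assay can proceed as planned.

1. Chill the samples at the end of the incubation, pellet the cells and save the supernatants.
2. Stain promptly in the cold with a viability dye, lineage markers and an anti-human CD16 clone known not to compete with the test antibody.
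3. Select live CD45⁺CD3⁻NK1.1⁺ singlets, leaving out any residual myeloid cells. Do not use CD16 to identify the population.
4. Define positivity with a fluorescence-minus-one control. For each well, calculate 100 × CD16a⁺ NK cells / all NK cells.
5. Verify that PMA plus isotype gives a lower value than vehicle, which shows that there was a loss to prevent.
6. Compare the new lot with PMA plus isotype, pairing wells from the same mouse. A higher value indicates protection.
7. Measure soluble CD16a in the supernatants with an assay that tolerates the test antibody. An active lot should reduce release as well as preserve staining.

Accept the lot if both measurements show protection. If staining remains slightly below the vehicle level, cells expressing non-cleavable CD16a can show whether antibody binding accounts for the gap. If PMA causes normal loss and the lot changes neither measurement, conclude that it is inactive at that concentration.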